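Enzymes tethered to zeolite grains by a binding peptide survive ordinary washes, yet a betaine solution can still release them after mild crosslinking. Probably too few links form between the proteins. The grains then look less active, although the missing enzyme is working in the liquid. What I take from this is that staying put through one treatment guarantees nothing about the next.

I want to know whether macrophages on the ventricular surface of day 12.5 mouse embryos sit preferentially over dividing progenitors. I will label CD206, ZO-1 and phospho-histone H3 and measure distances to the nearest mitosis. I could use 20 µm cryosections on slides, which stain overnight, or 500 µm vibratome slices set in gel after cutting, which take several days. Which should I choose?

My measurement relates a loosely held partner to a firmly held one. Whenever processing overcomes the weaker hold, one partner moves while the reference stays behind. The macrophages are my enzyme, and the wall with its progenitors is my zeolite. Losing or shifting them would reduce the contacts I see and could erase a real association. The enzyme's remedy is stronger crosslinking, but I have no grounds to think extra fixation would suffice here, since fixation is itself a suspected cause of detachment.

I'll take the thick slices. Slide-mounted cryosections lose and misplace these macrophages, whereas agarose applied before staining preserves approximately their living density and position. I'll embed each brain unopened, slice it, and drip agarose onto every slice with minimal handling beforehand. Once it has set under a coverslip, I'll uncover it, stain within the gel, and measure distances in three dimensions away from either cut face.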